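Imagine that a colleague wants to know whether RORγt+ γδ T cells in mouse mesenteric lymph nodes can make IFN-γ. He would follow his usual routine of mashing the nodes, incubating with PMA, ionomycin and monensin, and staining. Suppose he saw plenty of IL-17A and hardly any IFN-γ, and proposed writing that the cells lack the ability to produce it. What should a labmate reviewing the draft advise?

Try IL-23 priming before writing that sentence. In mouse small intestinal suspensions, this subset makes negligible IFN-γ with PMA/ionomycin alone yet produces it after IL-23, making IL-23 a starting candidate for lymph nodes.

Divide one suspension among no cytokine, IL-23 (40 ng/ml), IL-12 (20 ng/ml) and a higher IL-12 dose. After 3 hours, add PMA (50 ng/ml), ionomycin (750 ng/ml) and monensin for 3.5 hours. If nodes resemble gut, IL-23 will beat both no priming and the lower IL-12 dose. Keep IL-23 if it wins, and report capacity under that stimulus.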